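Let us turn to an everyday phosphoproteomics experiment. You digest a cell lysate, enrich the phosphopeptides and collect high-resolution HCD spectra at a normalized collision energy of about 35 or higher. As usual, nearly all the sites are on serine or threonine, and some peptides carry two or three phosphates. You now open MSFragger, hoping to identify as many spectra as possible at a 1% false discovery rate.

These spectra arise in two stages. The instrument first weighs the whole peptide, phosphates included, and then breaks it by collisions with gas. At this energy most phosphates leave, so the fragments look unmodified, or about 18 daltons lighter than that if phosphoric acid was lost.

A variable modification expects phosphate to stay on the fragments. A labile mass offset counts it in the precursor while letting the fragments go without it. Why not use both? The intact forms add little evidence here. Their many positional arrangements probably raise the score threshold too, although that explanation is untested. Expect offsets alone to beat the hybrid by about 15% without labels and by a few percent with TMT. Only down around an energy of 25 do the two draw level.

So first, and most importantly, take phosphate out of the variable modifications. Second, turn on labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y. Those sums cover up to three phosphates, because once they have gone, the total mass is all you need.

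Third, enable delta mass localization and set the fragment remainder to −18.01056, the modification mass minus phosphoric acid. Fourth, leave diagnostic and peptide remainder ions blank. Fifth, keep neutral loss removal on, since ordinary water loss imitates that remainder.

Sixth, report mass shifts as variable modifications, validate with Percolator and filter to 1%. Seventh, because the search cannot position multiple sites, localize with PTMProphet in lability mode. Leave out the phosphoric acid neutral loss there, or water losses may mislead it.

The evidence for these margins is narrow and concerns identification only. On another instrument, or at lower energy, try variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3 at the same false discovery rate. Count unique peptides and confident sites too, and inspect new matches for convincing backbone and remainder ions.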